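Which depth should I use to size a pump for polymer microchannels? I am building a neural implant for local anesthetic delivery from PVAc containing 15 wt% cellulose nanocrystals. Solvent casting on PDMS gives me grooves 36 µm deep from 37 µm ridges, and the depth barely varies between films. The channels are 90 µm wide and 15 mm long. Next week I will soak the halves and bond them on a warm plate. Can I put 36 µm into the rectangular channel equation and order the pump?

Not yet. With that process, your 36 µm groove will probably become a channel around 9–18 µm high. Cast films reproduce a mold very well but hold their shape poorly through soaking and thermal bonding, and swelling does not make up the difference.

The fix is to hot-press the dry film while the mold is still supporting its grooves. Embossing a blank sheet is no substitute, as it leaves hardly any pattern.

1. Cast from dimethylformamide and give the film one week under vacuum at 60 °C.
2. Without peeling, sandwich film and mold between PTFE sheets and press for one hour at 90 °C. You will have to work out the pressure yourself, choosing the lowest that gets scraps through bonding intact. Your scan will look a little shallower, which is a worthwhile trade.
3. Peel once cool. A few water droplets will loosen a brittle film, which then needs 30 minutes under vacuum at 60 °C.
4. Give the cover the same pressing on its flat casting slab.
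5. Leave both halves in deionized water overnight at 20 °C, line them up and bond for 15 minutes at 50 °C.
6. Slice some finished devices and measure the opening.
7. Blow air through the others underwater, rejecting any that fail to bubble at the outlets or that bubble elsewhere.

The height from step 6 is your h in ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], where μ is viscosity, L is length, Q is flow and w is width. At your dimensions, losing half the height means about seven times the predicted pressure. The equation is only a guide for misshapen openings, so confirm it with a flow measurement.

I would also reduce the width to about 50 µm. Pressing does not stop a wide, water-softened roof from adhering to the floor inside an animal. That width rests on little implant experience and varies with depth, cover thickness and wet stiffness, so verify it in your own design.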